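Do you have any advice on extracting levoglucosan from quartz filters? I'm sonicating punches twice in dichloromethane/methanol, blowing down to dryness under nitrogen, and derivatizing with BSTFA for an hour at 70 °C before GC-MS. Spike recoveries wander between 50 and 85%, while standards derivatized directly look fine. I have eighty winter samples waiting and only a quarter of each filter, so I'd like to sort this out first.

I'd suspect the blowdown first. Levoglucosan sticks to glass when taken hard to dryness and redissolves poorly in neat BSTFA, while leftover methanol or water consumes the reagent. Use silanized vials, evaporate gently below 40 °C, and stop as soon as they are dry. Immediately add 50 µL of dry pyridine, vortex down the walls, then add 50 µL of BSTFA with 1% TMCS. Your hour at 70 °C is fine. Inject within a day.

Incomplete extraction is next, especially if your mixture is mostly dichloromethane. Try three 15 minute extractions with about 5 mL of 1:1 solvent, keeping the bath cool, or use straight methanol if you only need the sugars. Pass the extract through a PTFE syringe filter, since stray quartz fibers hold water and analyte.

Most importantly, spike every punch with levoglucosan-d7 or carbon-13 labeled levoglucosan before extraction, at roughly the expected sample level, and let the solvent evaporate. That corrects each sample for its own losses. Add a deuterated alkane before injection to track absolute recovery.

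To locate the loss without using samples, run triplicates of standard spiked into your full solvent volume and blown down, blank filter extract spiked before blowdown, and blank filters spiked before extraction. If all three are low, it's the blowdown. If only the last two are low, suspect water or fibers. If only the last is low, it's extraction.

Start the samples once recoveries hold above about 80% and replicates agree within 10%. Winter loadings are usually high, so 0.5 to 1 cm² is often plenty, and derivatizing only an aliquot leaves extract for repeats. If recovery stays erratic, water extraction with HPAEC-PAD avoids both drying and derivatization, though you should check separation from arabitol.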